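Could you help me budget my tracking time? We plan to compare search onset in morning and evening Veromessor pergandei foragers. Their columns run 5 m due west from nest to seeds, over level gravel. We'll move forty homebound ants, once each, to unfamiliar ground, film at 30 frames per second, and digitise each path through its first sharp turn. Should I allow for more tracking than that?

Learning the test ground would be the usual concern, but each ant goes there only once.

What I would examine is your use of a change of course to mark the end of directed travel. That can mislead when a journey has several stages, because the traveller may just be starting the next. Foragers of this species taken from L-shaped columns can turn onto their second leg's bearing even on strange ground, so their later headings need testing before anyone calls the turn search.

For that to happen, though, the route must have a second leg. Yours runs due west throughout, leaving a single homeward bearing, due east, and nothing to switch to. The conventional criterion is reasonable here. Take the first turn exceeding 60° and held for at least 20 cm as search onset, and budget for digitising the forty paths that far, as you intended.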